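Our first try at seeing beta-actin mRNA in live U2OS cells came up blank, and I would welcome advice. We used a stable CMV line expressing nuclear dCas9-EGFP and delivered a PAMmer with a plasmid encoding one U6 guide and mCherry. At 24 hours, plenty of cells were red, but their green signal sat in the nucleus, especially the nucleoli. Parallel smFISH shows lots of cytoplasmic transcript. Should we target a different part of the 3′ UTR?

Keep that site for now and raise the ratio of guide to dCas9. The nucleolar pattern points to protein lacking guide, which moving the target is unlikely to fix.

Clone three-copy and six-copy plasmids, repeating the entire cassette of U6 promoter, spacer, scaffold and Pol III terminator. Transfect each with the PAMmer, using your original plasmid as the baseline. Where practical, use an inducible line with just enough doxycycline to show nuclei. Shortage is only inferred from localization, so check that added copies clear the nucleoli and lift cytoplasmic fluorescence above equivalent non-targeting constructs.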